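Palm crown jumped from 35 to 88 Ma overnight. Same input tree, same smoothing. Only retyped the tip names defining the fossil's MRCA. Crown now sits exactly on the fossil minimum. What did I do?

You most likely moved the fossil onto a shallower node, such as the palm crown instead of its stem. If a retyped name now points to a palm rather than the sister group, or a misspelled outgroup was silently dropped, the MRCA slides inward and the minimum forces that node up to 88 Ma.

Check both name lists against the tip labels, including underscores and case, then print each MRCA's descendants. In ape, setdiff(your_names, tree$tip.label) and getMRCA will get you there. Rerunning with the old names should restore 35.

Before reverting, check which node the fossil belongs on. If this is the whole palm family, 35 Ma is far too young given its Cretaceous fossils, and you may have accidentally fixed an older mistake.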